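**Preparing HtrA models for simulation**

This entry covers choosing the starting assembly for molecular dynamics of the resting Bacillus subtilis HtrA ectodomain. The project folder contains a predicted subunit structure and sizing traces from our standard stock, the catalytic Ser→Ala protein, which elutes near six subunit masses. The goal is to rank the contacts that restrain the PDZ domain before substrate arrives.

Every trace comes from inactivated protein, so the contacts you rank could belong to an assembly that the native enzyme never forms.

1. Purify the matching wild type, since Ser→Ala can itself promote oligomerization. Refolded mutant is no substitute, because it remains mutated.
2. Verify full length and casein cleavage, since active ectodomains can survive purification but need checking.
3. Size both without substrate at equal loads, because nobody knows how widespread this effect is.
4. Simulate the wild-type state, even if it is a single chain. Gram-positive ectodomains can be monomeric, so a trimer template could also introduce false contacts.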